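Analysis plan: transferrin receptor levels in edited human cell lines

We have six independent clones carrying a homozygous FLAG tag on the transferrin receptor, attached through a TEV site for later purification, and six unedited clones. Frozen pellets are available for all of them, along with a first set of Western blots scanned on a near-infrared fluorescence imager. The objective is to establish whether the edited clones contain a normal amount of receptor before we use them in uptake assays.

The edited receptor carries a tag that the control receptor lacks, so the two may be detected unequally. Even a small tag can smear a band and make normal abundance look significantly reduced. A linear imager, even loading and wider quantification boxes cannot establish equal detection. The primary comparison will therefore use samples from which the tag has been removed.

1. We will probe with an antibody against the part of the receptor retained after cleavage.
2. Pellets will be lysed without SDS, heating or cysteine-alkylating inhibitors, all of which inactivate TEV protease.
3. Every lysate, edited or unedited, will be divided into protease and mock aliquots, which will be incubated identically.
4. A pilot will start at one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for one hour at 30°C. We will increase enzyme or time until the receptor loses its FLAG signal and runs as one band near the unedited position.
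5. Samples will then be denatured, and all four conditions run together. We will quantify the entire band region, including smears, and normalize to loading.
6. We will calculate R = mean edited signal / mean unedited signal separately for mock and cleaved samples, with confidence intervals across clones.

The cleaved R will be our abundance estimate. A low mock R that rises to about one will indicate a detection artifact, whereas a ratio that stays low after complete cleavage will indicate a probable real reduction. Until then, any deficit will be reported as reduced blot signal, with abundance unresolved.

Evidence for this artifact comes from a single protein and supplies no correction factor. We will verify that protease leaves the unedited signal unchanged, and check our conclusion by staining permeabilized cells with an antibody against the native receptor.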